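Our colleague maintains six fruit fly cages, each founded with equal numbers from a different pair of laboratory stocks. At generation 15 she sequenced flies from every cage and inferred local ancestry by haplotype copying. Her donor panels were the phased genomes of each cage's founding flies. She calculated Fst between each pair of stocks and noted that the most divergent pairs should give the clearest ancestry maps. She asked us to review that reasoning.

Ancestry calls like these arise from matching stretches of each chromosome to donor haplotypes, so divergence helps only as far as the donors reflect it. When sources are unsampled and the available panels are similarly related to both, a large source Fst can promise resolution that never appears. Here the donors are the founders themselves, so the differences between stocks are directly available to the model. The cages also share their age and starting proportions. Her reasoning is sound, and she can go ahead with Fst as her guide to relative clarity.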